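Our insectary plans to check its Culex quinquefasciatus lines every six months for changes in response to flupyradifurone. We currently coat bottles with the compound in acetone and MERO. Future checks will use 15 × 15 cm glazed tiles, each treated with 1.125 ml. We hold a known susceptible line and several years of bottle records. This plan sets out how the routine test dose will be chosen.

The dose will come from a new tile calibration. Flupyradifurone, like other insecticides needing MERO, is much weaker on tiles, possibly by a hundredfold or more. Scaling our bottle recipe by area could make an unchanged line appear resistant.

We will first establish the diluent, trying 2000 ppm MERO in acetone and confirming that it is tolerated without insecticide. Any later change in MERO will require recalibration.

The susceptible line will then receive doses descending fivefold from 500 to roughly 0.006 mg/m². This breadth matters because the available guidance is thin and comes from Anopheles. Drying will last one hour and exposure 30 minutes, with deaths counted at 24 hours.

After adding intermediate doses, we will fit a probit curve. Only if independently coated batches approach complete kill will we adopt twice the 99.9% lethal concentration as a provisional dose. That value divided by 50 gives the coating strength in mg/ml.

Every check will repeat these conditions with the susceptible line and parallel bottles. Apparent resistance will need confirmation by standard assay.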